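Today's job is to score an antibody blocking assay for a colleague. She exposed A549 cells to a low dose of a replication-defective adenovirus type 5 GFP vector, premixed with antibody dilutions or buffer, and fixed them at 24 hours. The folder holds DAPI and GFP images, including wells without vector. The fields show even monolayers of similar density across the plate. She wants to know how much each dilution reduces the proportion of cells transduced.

I first need to decide whether green cells are a fair count of transduced cells. GFP undercounts when a virus fuses and kills its hosts, because dying syncytia can go dark while their nuclei stay on the plate. This vector is replication-defective and does not fuse cells, and a low dose should not kill them within a day. The even monolayers agree with that. Percent GFP-positive cells is the right readout, and searching for nuclear clusters would add nothing.

I will segment the DAPI nuclei, measure GFP in and just around each one, and set the positive threshold from the wells without vector. After checking the outlines on a few fields, I will divide positive cells by total cells in each well.

Percent blocking will be 100 × (buffer − antibody) / (buffer − no vector), using control means from the same plate. I will plot that against antibody dilution, show the spread between replicate wells, and send her the curve with the usual nuclear counts.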